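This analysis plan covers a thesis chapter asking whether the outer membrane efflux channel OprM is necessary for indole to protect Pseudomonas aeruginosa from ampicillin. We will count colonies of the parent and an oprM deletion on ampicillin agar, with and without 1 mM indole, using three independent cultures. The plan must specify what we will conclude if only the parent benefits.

That outcome will trigger an indole titration, because P. aeruginosa oprM mutants that lack protection on ampicillin agar at one concentration have it at another. After choosing ampicillin doses that inhibit both strains similarly, we will plate both on 0, 0.25, 1 and 2 mM indole, with and without antibiotic. Survival is the count with antibiotic divided by the count without. Any reproducible rise over indole-free survival excludes a strict requirement. Failing that, we will add 0.05, 0.1 and 0.5 mM. We will claim necessity within this range only if protection remains absent and restoring oprM recovers it.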